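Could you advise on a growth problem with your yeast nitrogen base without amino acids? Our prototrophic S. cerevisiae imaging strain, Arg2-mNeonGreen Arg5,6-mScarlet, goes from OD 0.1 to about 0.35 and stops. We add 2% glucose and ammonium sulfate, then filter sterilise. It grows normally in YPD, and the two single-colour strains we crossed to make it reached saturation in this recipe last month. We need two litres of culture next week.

Your strain is probably an arginine auxotroph. C-terminal tags on Arg2 and Arg5,6 can be harmless separately yet block arginine synthesis together, even though Arg5,6 cleavage should leave the kinase that binds Arg2 untagged. They may weaken a larger enzyme assembly. YPD would hide this, and stored arginine would explain the brief growth.

Tags differ, so inoculate washed cells into your medium with and without 100 mg/L arginine, alongside both parents. If arginine rescues the strain, supplement your two litres. If the parents also stall, remake the medium, checking for 6.7 g/L base (1.7 g/L plus 5 g/L ammonium sulfate if yours lacks it). If only the double fails despite arginine, try other isolates from the cross.

Arginine leaves the defect in place and represses ARG5,6, so check your fluorescence before scaling up. To study the pathway itself, image the single-colour strains separately, or retag with a longer linker or smaller tag and retest growth without arginine.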